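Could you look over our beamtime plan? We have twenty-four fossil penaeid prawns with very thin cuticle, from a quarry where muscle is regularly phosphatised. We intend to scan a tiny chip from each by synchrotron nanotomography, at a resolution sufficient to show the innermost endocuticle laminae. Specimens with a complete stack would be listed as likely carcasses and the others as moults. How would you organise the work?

Classify the whole prawns by muscle before scanning anything. A complete stack suggests a carcass in lobsters, but prawn moults can have one too, so no resolution will justify "likely carcass".

Having confirmed routine muscle preservation in your particular beds, label bodies with muscle as carcasses. Label well-exposed bodies as moults when inspection finds none and ultraviolet-excited spectra match local cuticle throughout. An otherwise articulated skeleton lacking its carapace adds confidence, given quiet water and swift burial. Leave doubtful specimens open. Since evidence on prawn lamination is sparse, use the beamtime to compare those groups.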